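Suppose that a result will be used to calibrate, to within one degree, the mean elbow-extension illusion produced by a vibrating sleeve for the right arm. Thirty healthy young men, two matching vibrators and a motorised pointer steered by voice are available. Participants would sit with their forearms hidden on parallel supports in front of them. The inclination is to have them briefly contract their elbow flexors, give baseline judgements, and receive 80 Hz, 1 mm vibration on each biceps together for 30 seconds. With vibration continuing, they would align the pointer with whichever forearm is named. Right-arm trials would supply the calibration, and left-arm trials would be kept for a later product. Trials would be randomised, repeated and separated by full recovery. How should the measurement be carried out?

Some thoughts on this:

Biceps vibration drives muscle spindle afferents, making the muscle seem longer and the elbow more extended, typically by several degrees. Spindle sensitivity depends on recent contraction and vibration, so muscle history could shift the result. However, the brief flexor contraction takes up slack consistently, and full recovery limits carryover. Pointer bias is also a small concern, since a steady offset cancels against baseline and voice steering requires no arm movement.

Sampling error comes next. If the standard deviation between men were 2.5 degrees, thirty participants would give a standard error of about 0.46 degrees and a 95 percent interval of just under one degree either way. That is workable, but leaves little room for systematic error.

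Vibrating both arms assumes that the right elbow is judged from its own signals alone. That is only approximately true, because the brain also uses the difference between the arms, particularly when they lie side by side in front of the body. A sleeve on the right arm changes both that arm's signal and the difference. Matching vibration on both arms leaves the difference near zero, removing one cue that the right arm has moved. If that cue supplied just a tenth of a ten-degree illusion, losing it would consume the whole tolerance. Naming one forearm does not silence the other, and neither repetition nor randomisation would remove the bias, since every vibration trial would contain it. An underestimate seems the likelier direction. Its size is uncertain, but there is a substantial risk that it would exceed one degree.

The calibration should therefore be measured with only the right biceps vibrated, while the left arm rests hidden, relaxed and unstimulated. Keep the conditioning contraction, baseline judgements, vibration settings, pointer and recovery periods, and calculate the mean change from baseline across participants. Collect the data for the later product in separate trials with only the left biceps vibrated.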